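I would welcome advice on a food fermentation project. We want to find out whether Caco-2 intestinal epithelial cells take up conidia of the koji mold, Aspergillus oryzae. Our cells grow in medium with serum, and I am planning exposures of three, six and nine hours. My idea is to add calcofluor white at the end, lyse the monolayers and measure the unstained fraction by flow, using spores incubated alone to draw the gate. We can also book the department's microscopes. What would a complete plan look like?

Book the confocal microscope and determine uptake from where the spores lie. With Aspergillus fumigatus on BEAS-2B bronchial cells in serum, most conidia fall in the calcofluor-negative gate without having entered a cell, which makes uptake look far too high. Spores incubated alone do not reveal the error, even when their medium and timing are identical, because they never encounter host cells. Dropping the serum does not produce clean internal and external populations either.

1. Grow monolayers on imaging glass for all three times, with parallel cultures for a three-hour flow comparison.
2. Label the conidia destined for imaging with calcofluor before adding them, so that the dye simply shows where they are. Leave those for flow unlabeled.
3. After each exposure, wash and fix the imaging cultures. Incubate them with fluorescent wheat germ agglutinin at 5 µg/mL for 30 minutes to show the membranes.
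4. Acquire z-stacks through the complete cell volume. This step matters most, since a spore on the surface can seem internal in a single plane.
5. Call a conidium internal only when it is inside the cell boundary in three dimensions.
6. Calculate 100 × internal conidia ÷ cell-associated conidia. Washing loses too many spores for the number added to be a useful denominator.
7. At three hours, stain, lyse and analyze the flow cultures as you intended. If their negative fraction greatly exceeds the imaged internal fraction, dye exclusion is overcounting.

Is this sure to work? You can rely on the principle, because locating a spore in three dimensions does not depend on why it might stain faintly. What remains unsettled is whether prelabeling alters uptake, and whether koji conidia on Caco-2 cells become dim at all. The flow assay is consequently only worth a try, with step 7 as its test. Start with imaging, and adopt flow only if external conidia stain dependably and the counts agree.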